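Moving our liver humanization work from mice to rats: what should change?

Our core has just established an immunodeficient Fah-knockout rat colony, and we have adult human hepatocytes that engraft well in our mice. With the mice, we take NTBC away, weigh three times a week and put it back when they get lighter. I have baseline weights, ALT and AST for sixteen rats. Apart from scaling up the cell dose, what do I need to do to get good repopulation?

A straight copy of your mouse protocol would probably kill most recipients and make rats look like poor hosts. Mice last a month or two without NTBC, whereas rats last roughly ten days, and their weight does not reliably follow ALT and AST. Lowering the dose is not sufficient either, because an uninterrupted 0.2 mg/L typically kills in about three weeks. You need to set the length of injury in advance.

1. Calibrate in small untransplanted groups. Find a concentration that injures substantially while prolonging survival. Expect 0.05 mg/L to act like withdrawal and 0.5 mg/L to do little. Then pick the longest phase tolerated repeatedly, using survival, enzymes and fibrosis. Ki67 staining should show about 3% of host hepatocytes proliferating, and retrorsine should suppress this.
2. Keep future recipients on 5 mg/L in their water.
3. On day −14, inject retrorsine at 30 mg/kg intraperitoneally to block host hepatocyte division.
4. On day −7, begin **7 days at 0.2 mg/L followed by 4 days at 5 mg/L**, unless your calibration says otherwise. Be strictest here, because two extra days per injury phase can cost half your rats.
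5. On day 0, deliver 2.5 million hepatocytes through the portal vein.
6. Repeat the 11-day cycle throughout, and hand staff a dated list of bottle changes. Rescue early or apply humane endpoints for weight loss or illness, but never postpone rescue.
7. Follow serum human albumin, and confirm the human-marker-positive fraction in whole sections from three lobes.

A good graft may reach roughly 30% by seven months, and some will stall, so don't count on near-complete replacement.

The evidence base is small. Scheduling has not been isolated from dose and retrorsine, and weight-triggered cycling at the low dose is untested, so take step 1 seriously. Your mice can stay on their current routine.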